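Freshly cleaned *Eimeria tenella* oocysts from chicken ceca can yield plenty of DNA but very few shotgun reads that map to the parasite. The mapped share rises with storage, and most of the gain in nuclear depth comes after sporulation ends. Extracting as soon as the oocysts sporulate can cost about 90% of the depth that similar sequencing gives at five weeks. Extracting at harvest costs even more.

1. Suspend the cleaned oocysts in 2% w/v potassium dichromate at 21 °C with agitation.
2. Hold them for about five weeks. If time is short, about 16 days gives roughly two-thirds of that depth. Aging beats early extraction, but whether bleaching or stricter purification could replace it isn't established.
3. Wash out the dichromate, break the oocysts and extract the DNA. Three 30-second bursts at 6000 rpm with 0.5 mm glass beads are workable, though not shown to be better than other methods.
4. Budget sequencing generously, because most reads may still fail to map.

Genome replication can account for the gain during sporulation. A possible but untested explanation for the later gain is that host and bacterial DNA survives cleaning and decays in storage. Alternatively, older oocysts may break more easily, in which case better lysis could replace much of the wait.

To see whether you can skip aging, bleach one of two equal aliquots of sporulated oocysts, then wash and bead-beat both. Count parasite genomes by qPCR of a single-copy nuclear gene, multiply by 0.06 pg and compare with total DNA mass. If either extract is mostly parasite DNA, prepare the batch that way and sequence now. Otherwise, age the batch, or improve lysis and retest if many oocysts or sporocysts remain intact. This shows readiness, not why aging helps, since bleach also alters the oocyst wall.

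The benefit is known for cecal oocysts of the Guelph strain. It isn't established how consistent it is between batches or cleaning methods, or whether it extends to other strains or species, fecal oocysts, refrigeration, longer storage or long-read sequencing. With other material, run the check first.

Extract or freeze at once when you are studying unsporulated oocysts, sporulating oocysts or tissue stages. Fresh material also works for identification by parasite-specific PCR, and gives enough depth for a mitochondrial consensus with roughly 15 million reads. For nuclear sequencing of cecal *E. tenella*, age the oocysts unless qPCR or a pilot run shows that the DNA is already mostly parasite.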